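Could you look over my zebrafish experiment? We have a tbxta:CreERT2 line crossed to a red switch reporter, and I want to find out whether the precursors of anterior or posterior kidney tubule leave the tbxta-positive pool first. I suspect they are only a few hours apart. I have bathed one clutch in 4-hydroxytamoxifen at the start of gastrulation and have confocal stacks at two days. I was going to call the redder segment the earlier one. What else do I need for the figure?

Start treatment progressively later in sibling groups, and order the segments by which loses label first. Cells that have already lost their CreERT2 cannot respond to a new dose.

Your existing stacks cannot give that order. Drug activity may span both cohorts, and if the driver strengthens meanwhile, the later segment can end up much redder. This bias is described for mouse T, though its link to Cre level is correlative, so check your own line.

1. Stain successive stages together for the oestrogen receptor domain after equal drug exposure. Compare nuclear intensity at identical settings. A rise predicts a bias towards late cells.
2. Establish onset by nuclear Cre and PCR for the recombined reporter. Test persistence by treating and washing before the driver starts, taking the answer as a minimum.
3. Begin treatments about two hours apart, staging by morphology.
4. Once the tubules have formed, divide red area by total area for each segment, comparing within each fish.

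To mark the early segment alone, find a driver that the later precursors lack.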